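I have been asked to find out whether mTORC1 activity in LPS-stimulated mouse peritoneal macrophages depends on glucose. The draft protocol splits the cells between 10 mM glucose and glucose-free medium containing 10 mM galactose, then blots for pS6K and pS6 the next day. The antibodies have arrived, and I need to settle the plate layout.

What would an unchanged pS6K band tell me here? Very little, because galactose can leave cells well supplied with energy. LPS-activated dendritic cells in galactose stop making the nitric oxide that blocks their respiration. They respire more, AMPK stays off, and mTORC1 stays on, even though it shuts down in low glucose. My macrophages also make nitric oxide, so I could wrongly call them glucose-independent.

I therefore need wells with less glucose and no replacement sugar. After 8 hours of LPS in normal medium, I will wash and switch to 10, 5, 2, 1 or 0 mM glucose with dialysed serum, then lyse about 20 hours later. A well with 20 nM rapamycin will show what inactive mTORC1 looks like. Falling pS6K and pS6 with rising pACC, the AMPK readout, would support glucose dependence, provided the cells remain viable.

The dendritic cell pattern comes from qualitative blots in one culture system and may not transfer. I will keep galactose as an extra arm and check its pACC.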